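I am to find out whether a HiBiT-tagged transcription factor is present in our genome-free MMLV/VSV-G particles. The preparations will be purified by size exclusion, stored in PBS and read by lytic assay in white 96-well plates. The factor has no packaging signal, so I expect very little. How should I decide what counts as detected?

Free tagged protein from the medium is the obvious worry, but the column should remove most of that.

What bothers me is that the tag arrives with a mass of other material. A control lacking the whole package lets anything the package does pass for the work of one ingredient. Acid and base fed into a shallow well to switch a surfactant on and off make convincing vortices, yet the feeds make them without any surfactant, possibly through buoyancy.

My feeds are the particles, and my vortices are light, so I could report a factor that isn't there. Untagged MMLV/VSV-G particles do give lytic signal, which neither buffer nor untransfected medium reveals. Their peptides may weakly complement LgBiT, though that is unproven.

I'll need about three independent preparations carrying the untagged factor, purified identically. I'll measure p30 by ELISA, read everything on one plate, subtract buffer, and then subtract the untagged signal scaled to equal p30. Only a remainder exceeding three standard deviations of the untagged preparations will count as detected.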